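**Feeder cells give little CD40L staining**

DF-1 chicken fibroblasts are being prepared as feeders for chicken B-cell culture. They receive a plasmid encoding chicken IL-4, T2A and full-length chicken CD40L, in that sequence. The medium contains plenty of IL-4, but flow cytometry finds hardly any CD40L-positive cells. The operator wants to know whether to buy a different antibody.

Blaming the antibody could mean overlooking a real absence of surface ligand. Type II proteins such as CD40L may scarcely be displayed when they follow a secreted protein and 2A, even though secretion is healthy.

Reverse the insert to read CD40L without its stop codon, T2A, then IL-4 with its signal peptide. Preserve the ligand's anchor and tolerate the C-terminal remnant. This remedy is unproven for chicken proteins, so compare both orders with separate plasmids at equal total DNA, using surface staining and ELISA after two days. The separate plasmids also test your antibody.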